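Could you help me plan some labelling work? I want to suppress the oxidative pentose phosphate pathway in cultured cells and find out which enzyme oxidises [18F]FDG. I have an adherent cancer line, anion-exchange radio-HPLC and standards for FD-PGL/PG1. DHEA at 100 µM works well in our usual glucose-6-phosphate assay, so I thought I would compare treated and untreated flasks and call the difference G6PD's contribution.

Your peak forms when cells import FDG, phosphorylate it and oxidise it, so its size reflects supply, oxidation and removal. A drug might alter any of these and act differently on the fluorinated substrate. DHEA can actually raise uptake and FD-PGL/PG1, making your calculated contribution negative.

Base the assignment on separate knockdowns of G6PD and hexose-6-phosphate dehydrogenase (H6PD). Blot for both to choose the labelling day, probably day three. I would tentatively expect a large drop without G6PD and little change without H6PD.

Alongside these, treat other flasks with DHEA or G6PDi-1 an hour before tracer. Both may contradict the knockdown. Label for one hour at 1 g/L glucose and extract in cold 3:1 methanol and buffered saline. Divide the combined lactone and acid area by total peak area, then multiply by uptake per cell.

Please also rerun your enzyme assay on FDG-6-phosphate, with and without DHEA. Undetectable baseline activity there would not exclude G6PD in cells.

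Other groups' results are inconsistent, so replicate these comparisons before trusting my predictions.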